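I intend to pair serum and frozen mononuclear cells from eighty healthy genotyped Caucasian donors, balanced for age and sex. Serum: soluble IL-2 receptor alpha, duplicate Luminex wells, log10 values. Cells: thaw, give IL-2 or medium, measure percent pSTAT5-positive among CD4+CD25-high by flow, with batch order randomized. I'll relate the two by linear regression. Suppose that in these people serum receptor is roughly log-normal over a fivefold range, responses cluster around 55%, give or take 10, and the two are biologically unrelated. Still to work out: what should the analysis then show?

A wrong answer here would be a convincing slope despite tight duplicates and clean medium controls. Those controls cannot reveal a few influential donors, so leverage is the first candidate. A fivefold range spans only 0.7 log10 units, implying a standard deviation of roughly 0.15, and the logged values are approximately normal. A donor lying 2.5 standard deviations out on both axes would shift the correlation by only about 0.08, whereas significance with eighty donors requires about 0.22. Roughly three such donors, all pulling the same way, would be needed. That is unlikely for independent, well-behaved variables, and ordinary chance alignments are already included in the test's error rate. Responses around 55%, give or take 10, are also far from either boundary.

The second candidate is a technical link between the measurements. Soluble receptor could in principle bind the added IL-2, but donor serum is washed away during cell preparation, and its picomolar receptor concentration is far too low for a nanomolar binding affinity to matter. Shared handling effects would have to move both serum receptor and cell response together. The serum analyte is fairly stable, the assays are separate, and randomized batch order makes run-to-run drift a source of scatter rather than slope.

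The analysis should therefore show a shapeless cloud with a nearly flat line at about 55%. The correlation should fall between roughly −0.22 and +0.22 in 95% of such studies, with R squared typically around 0.01 or less. The slope should be near zero, with a confidence interval extending roughly 15 percentage points either way per log10 unit, or 4 to 5 points per doubling of serum receptor. A nonsignificant result is expected, with the usual one-in-twenty chance of a false positive.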